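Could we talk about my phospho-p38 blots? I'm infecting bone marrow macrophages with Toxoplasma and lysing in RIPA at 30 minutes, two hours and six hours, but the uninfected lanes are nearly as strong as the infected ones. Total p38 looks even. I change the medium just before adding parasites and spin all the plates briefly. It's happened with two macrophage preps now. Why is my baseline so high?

My best bet is the medium change. Fresh serum, a temperature or pH shift and fluid shear can all activate p38 in macrophages, and the spin adds to it, especially in a cool centrifuge. Replate the cells and change the medium the evening before, then add parasites in a small volume of warm medium. Let them settle, or spin in a prewarmed centrifuge.

Your existing blots offer a clue, because handling stress should fade by two hours. If the baseline is still high at six, suspect endotoxin in the serum or L929 supernatant, or mycoplasma. Test for both, and try another serum lot with recombinant M-CSF. If your uninfected wells get host cell lysate as a mock, that could also be responsible, so wash both mock and parasite preparations.

One uninfected experiment should separate these. Compare untouched cells, medium change only, spin only and both, at 30 minutes and two hours, keeping unspun wells on separate plates. Include 100 ng/ml LPS for 15 to 30 minutes as a positive control. If LPS dwarfs everything, your baseline is fine and you're overexposing a weak infection response, so check parasite viability and infection rate.

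At harvest, take out one plate at a time and lyse immediately on ice with fresh phosphatase inhibitors, or directly in hot sample buffer.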